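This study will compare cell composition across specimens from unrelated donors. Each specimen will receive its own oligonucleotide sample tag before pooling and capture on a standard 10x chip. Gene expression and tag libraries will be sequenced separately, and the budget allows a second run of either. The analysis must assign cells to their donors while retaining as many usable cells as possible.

The customary plan would be to run HTODemux and buy more tag reads if singlet yield disappoints. However, beyond an optimal depth, HTODemux and GMM-Demux can increasingly label singlets as doublets. Evidence for this is narrow, so we will measure it locally.

1. At roughly 100 tag counts per cell or more, we will use CellBouncer's demux_tags and deMULTIplex2. Further sequencing will be reserved for sparse or noisy libraries.
2. We will predict the called doublet fraction as D × (1 − Σp²), where D is 0.8% per 1,000 recovered cells and p is each sample's share.
3. We will subsample tag reads to 0.1%, 1%, 10% and 50%, three times each, and run all three of our callers on identical barcodes at these levels and full depth. A climb past the prediction will indicate overcalling.
4. We will score precision and recall against the consensus of several genotype demultiplexers, checking whether newly called doublets contain only one genotype.

The final calls will also be screened for too few doublets and excess unassigned cells. Any resequencing will trigger fresh validation.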